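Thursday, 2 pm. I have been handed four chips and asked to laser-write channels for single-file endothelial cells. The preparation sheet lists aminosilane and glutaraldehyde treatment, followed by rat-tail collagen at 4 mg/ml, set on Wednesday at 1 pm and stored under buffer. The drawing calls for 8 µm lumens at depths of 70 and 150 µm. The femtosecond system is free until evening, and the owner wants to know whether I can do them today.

These lumens form when the laser makes a bubble that pushes collagen aside, leaving the gel to hold the opening once the gas goes. That fails in newly set collagen, where the channel shuts as the bubble collapses. These chips set 25 hours ago and have stayed wet, so they have already had the day they need. I can write this afternoon as requested.

I will use one chip for calibration, beginning at 800 nm and 1.2–1.4 W through the 40×, 0.8 NA water objective. Dose goes as power over scan speed, so I will step the speed down until I get cavitation and lasting lumens near 8 µm. Each depth gets its own setting, since I expect the deeper row to come out narrower.

Then I will pattern the other three. Gas may linger for a couple of hours, and I will take confocal reflectance cross-sections once it has gone. Last comes the usual perfusion with 0.5 µm fluorescent beads, before anyone adds cells. I have told the owner that I am starting now.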